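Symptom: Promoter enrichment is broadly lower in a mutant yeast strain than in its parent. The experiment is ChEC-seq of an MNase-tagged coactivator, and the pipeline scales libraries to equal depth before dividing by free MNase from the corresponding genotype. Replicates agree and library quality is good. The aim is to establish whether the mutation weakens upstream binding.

Possible cause: The mutation has increased the control's abundance or cleavage, inflating the divisor even after scaling.

Check: Immunoblot both MNase proteins and compare scaled control profiles across strains.

Remedy: If either differs, divide each gene's upstream signal (500 bp before the transcription start) by its own end-site signal (500 bp centered on the transcription end) from the same library. Take log2 and compare genotypes over gene sets. Both windows experience the same digestion. Treat free MNase as a separately scored negative control, which should remain low in both strains.

Limit: This fails if the factor binds gene ends or the mutation selectively changes their accessibility.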